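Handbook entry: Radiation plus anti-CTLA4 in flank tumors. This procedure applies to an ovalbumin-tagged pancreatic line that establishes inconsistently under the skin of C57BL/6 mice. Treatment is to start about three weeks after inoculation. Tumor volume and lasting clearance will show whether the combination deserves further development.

1. Pilot one intraperitoneal 200 µg anti-CD8 dose at inoculation against isotype. This makes at least one antigenic pancreatic line establish reliably.
2. Proceed if take improves and blood CD8 counts drop, then recover, normally around week three.
3. Give undepleted, size-matched controls identical therapy. In some models, brief immune blockade at implantation prevents this combination's cures, although that hasn't been demonstrated three weeks after anti-CD8.
4. Stain both groups' intratumoral tumor-specific CD8 cells for CD103, because normal totals can conceal a missing subset.
5. If only depleted mice fail, keep developing the combination.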